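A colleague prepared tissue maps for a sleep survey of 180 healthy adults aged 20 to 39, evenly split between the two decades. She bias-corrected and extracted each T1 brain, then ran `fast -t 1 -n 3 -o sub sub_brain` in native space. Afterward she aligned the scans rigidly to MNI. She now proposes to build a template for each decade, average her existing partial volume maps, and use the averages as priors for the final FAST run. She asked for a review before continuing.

An average of segmentations keeps whatever errors its members share. This becomes a problem when FAST has been seeded with standard MNI priors, which can favor white matter over gray even if used only for initialization. Cohort priors made from those results have to be rebuilt. Her command, however, contains no `-a`, `-A` or `-P`, so no priors entered the segmentation. MNI served only to position the scans afterward. Her maps are suitable, and she should continue as proposed.

1. Keep the two decade bands. Ninety scans in each is a reasonable number.
2. Give the existing partial volume maps the routine inspection for shared mistakes, such as lesions classed as gray matter.
3. Scale the rigidly aligned scans to the same gray matter intensity and average within each band. The rigid alignment has preserved brain size.
4. Register the scans nonlinearly to their band's average and average again. Repeat with progressively finer warps until the root mean square difference between consecutive templates levels off.
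5. Move each person's partial volume maps through their complete final transform, then average gray matter, white matter and CSF separately.
6. Register these priors back to each participant and resegment, giving the priors with `-A` and the transform with `-a`. Include `-P` so that they act in the final classification as well as at the start.

For the usual accuracy check, she can compare held-out scans with manual labels. Dice overlap is 2|A∩B|/(|A|+|B|), where A is the automatic mask and B the manual one. She should score gray and white matter separately, include prior-free and MNI-seeded baselines, and examine signed volume differences. Gray matter should improve on her first pass, while white matter may not. The supporting evidence is limited, so the size of any gain must come from her own data. None of her completed work needs repeating.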